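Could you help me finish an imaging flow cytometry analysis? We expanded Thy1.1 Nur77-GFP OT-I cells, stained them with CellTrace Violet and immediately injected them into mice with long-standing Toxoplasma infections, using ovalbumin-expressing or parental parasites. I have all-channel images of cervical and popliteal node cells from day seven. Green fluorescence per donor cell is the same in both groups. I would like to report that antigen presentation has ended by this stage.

Score division in the violet channel before concluding anything. For each node, divide the number of Thy1.1 donors as dim as unstained host CD8 cells by the total donor count. Subtract the parental group's mean from the ovalbumin group's mean. A repeatable excess shows antigen-dependent stimulation.

Whichever instrument measures it, GFP in expanded cells can match across infections after a week while complete dye loss differs around fivefold. Keep parental mice as the reference for both sites, because popliteal nodes can respond as strongly as cervical nodes.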